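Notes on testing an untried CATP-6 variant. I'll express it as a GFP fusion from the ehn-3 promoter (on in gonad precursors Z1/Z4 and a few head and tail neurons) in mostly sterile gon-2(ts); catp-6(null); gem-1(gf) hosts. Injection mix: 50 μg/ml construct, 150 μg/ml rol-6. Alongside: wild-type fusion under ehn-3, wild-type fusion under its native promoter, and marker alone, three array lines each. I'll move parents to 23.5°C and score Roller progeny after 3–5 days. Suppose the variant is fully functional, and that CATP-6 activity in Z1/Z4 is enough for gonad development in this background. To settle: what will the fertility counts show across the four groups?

In these hosts, gem-1(gf) needs CATP-6 to suppress the gon-2 gonad defect, so restoring CATP-6 in Z1/Z4 should restore fertility at 23.5°C. Both promoters supply those cells. Arrays are lost mosaically, so some Rollers will lack the construct in the gonad precursors and remain sterile. That applies to all three fusions, and three lines each will show the spread between arrays.

Marker-only Rollers should therefore stay mostly sterile. All three fusion groups should show substantially higher fertility, probably short of 100%, with the variant matching the ehn-3 wild-type fusion within line-to-line variation, and both broadly comparable to the native-promoter fusion.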